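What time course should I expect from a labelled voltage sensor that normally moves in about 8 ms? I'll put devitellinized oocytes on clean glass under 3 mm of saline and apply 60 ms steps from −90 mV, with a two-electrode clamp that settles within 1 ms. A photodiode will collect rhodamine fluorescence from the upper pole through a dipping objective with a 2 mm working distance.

A bare cell on glass raises the question of whether the observed membrane gets its voltage on time. For it to lag, charging current has to squeeze along a thin, resistive layer of fluid. That happens beneath a peeled oocyte, so TIRF recordings from the underside look too slow unless a hydrated cushion, such as high-molecular-weight polyethylenimine, holds it off the glass.

Your light, however, comes from the upper pole. That membrane faces open saline, with the lens millimetres away, and it charges as quickly as the clamp allows. The slow patch is on the far side of an opaque cell.

Expect a fluorescence change with a time constant near 8 ms, essentially complete well before each step ends. Use the plain glass and fit the traces as usual.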